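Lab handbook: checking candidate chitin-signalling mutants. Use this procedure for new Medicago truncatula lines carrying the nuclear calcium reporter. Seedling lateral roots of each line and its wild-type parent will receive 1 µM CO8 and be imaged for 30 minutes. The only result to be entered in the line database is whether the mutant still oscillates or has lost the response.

1. Confirm the purpose. Medicago roots take about half of the CO8 out of solution in 10 minutes, which matters when a threshold or dose-response curve is wanted. Such work uses acetazolamide to slow the loss, with solvent controls. This procedure asks for a yes or no at an ample dose, so follow the ordinary method.

2. Prepare 1 µM CO8 in imaging buffer with no inhibitor. Untreated wild-type roots oscillate at 10 nM, a hundredth of this dose, so depletion will not hide their response.

3. Mount mutant and wild-type roots of similar age in equal volumes, so that they receive comparable treatment.

4. Record a baseline, add CO8 and image for the full period. Include wild type in each session, because its clear oscillations show that the stock and microscope are working.

5. Check that the reporter is visible in healthy mutant nuclei, since damaged tissue can also be silent.

6. If wild type responds clearly and the mutant consistently does not, enter the line as having lost the response at 1 µM applied CO8.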